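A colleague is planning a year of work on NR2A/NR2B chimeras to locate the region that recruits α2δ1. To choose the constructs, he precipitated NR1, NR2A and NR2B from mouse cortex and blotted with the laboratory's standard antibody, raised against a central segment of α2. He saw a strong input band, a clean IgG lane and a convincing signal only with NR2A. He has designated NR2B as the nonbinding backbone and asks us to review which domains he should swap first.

The chimeras should wait, because NR2B has not been shown to be a nonbinder. An internal antibody can detect α2δ1 in the input and with one partner while missing the pool bound to another. His controls cannot reveal this. The blank NR1 lane is a further warning, since assembled NR2A receptors contain NR1. He should repeat the comparison as follows.

1. Obtain an α2 N-terminal antibody as the main probe and a δ1 antibody as confirmation. This matters most. The central antibody becomes supplementary.
2. Share each reduced eluate among three blots, one per antibody, each with input and IgG precipitate. Verify bait capture.
3. Use gradient gels and 0.2 µm PVDF to keep both α2, at 140–150 kDa, and δ1, about 17 kDa without sugars. Select secondaries that avoid comigrating IgG chains.
4. Reserve some washed beads and heat them at 100°C for 10 minutes in phosphate buffer, pH 7.7, containing 0.5% SDS and 1% β-mercaptoethanol. Cool, add octylthioglucoside to 0.65%, and digest with PNGase F for 18 hours at 37°C alongside a mock reaction. Probe with both α2 antibodies, expecting α2 near 100 kDa.
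5. Image entire lanes, noting separately any band near 75 kDa, which may be degraded α2.
6. Calculate the unsaturated central signal divided by the N-terminal signal for each bait. If the ratios differ, reload to matched N-terminal signals to rule out simple sensitivity differences.
7. Score association wherever N-terminal and δ1 signals reproducibly exceed IgG. Score no detectable association only where all probes fail despite good capture.

Evidence for this antibody discrepancy is slim, and glycosylation is an unconfirmed explanation. Only the return of a missing signal after digestion would support it.

If NR2B stays negative throughout, it is a reasonable backbone. If it is positive, both parents associate with α2δ1, and the proposed swaps could end up mapping antibody recognition of the bound pool instead of recruitment.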